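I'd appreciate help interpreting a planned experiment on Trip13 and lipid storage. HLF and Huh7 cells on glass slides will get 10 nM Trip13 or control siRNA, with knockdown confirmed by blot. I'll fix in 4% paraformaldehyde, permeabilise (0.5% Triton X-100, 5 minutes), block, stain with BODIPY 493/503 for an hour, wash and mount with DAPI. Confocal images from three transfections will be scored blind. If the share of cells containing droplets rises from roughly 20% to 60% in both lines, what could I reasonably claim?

BODIPY 493/503 partitions into the neutral lipid core of droplets, so the method relies on that core surviving preparation and being large enough to see. Large droplets, such as those in adipocytes, meet these conditions easily, whereas the smaller ones in hepatoma cells are closer to the detection limit.

Paraformaldehyde fixes proteins but does not crosslink stored triglyceride, and Triton can strip droplet surfaces and remove small droplets. Five minutes of treatment after fixation generally leaves larger droplets stainable, but some undercounting is likely. Indeed, 20% would be low for Huh7, which usually has droplets in most cells. To manufacture a threefold difference, however, the same treatment would have to extract equal lipid stores very differently in the two arms, and do so in both lines. It is more likely that it raises the detection threshold in both, so that cells with more or larger droplets score positive. This limits the meaning of the absolute percentages while preserving the direction of change.

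The dye also does not report phospholipids or distinguish triglycerides from cholesteryl esters. That would matter for a claim about total lipid composition, but the question concerns storage, and neutral lipid is the stored material. Changes in other classes would not undo an increase in droplets.

The reasonable claim is that Trip13 siRNA promotes the accumulation of neutral lipid droplets in both lines, roughly tripling the share of cells with detectable droplets under these staining conditions. It does not follow that lipid mass has tripled, that the remaining cells have no droplets, or that synthesis has risen, since greater uptake or slower breakdown would look the same. Omitting Triton, which BODIPY does not need, would give more faithful counts. A triglyceride assay would quantify the increase, and a second siRNA or a rescue would secure its attribution to Trip13.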